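Am I always looking at the same thing twice? In today's reading on minipigs, an opening in the growing skull gradually stops framing the same cortex. Labelled spots at its outer side end up under bone, and an observer could decide that the label had faded.

A pooled lung-function reference has a statistical version. Its ancestry mix varies with age, which probably explains why it predicts unexpectedly large volumes for the very old. In both, what is in view changes while the measurement keeps its name.

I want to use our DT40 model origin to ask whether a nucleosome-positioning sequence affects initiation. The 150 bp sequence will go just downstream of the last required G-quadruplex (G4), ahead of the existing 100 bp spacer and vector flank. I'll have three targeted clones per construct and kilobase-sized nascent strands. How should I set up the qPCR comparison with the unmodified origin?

My manipulation displaces the very ground I'd measure on, so I risk reporting a new viewpoint as an effect. The flank drifts from the G4 as skull does from cortex, and each construct would contribute a different slice of the peak, as each age contributes a different population. I suspect a shared amplicon would read low after insertion, suggesting repression.

Limited deletion evidence says that under 200 bp can alter nascent-strand signal about twofold, so I'll match distances. For 330 bp from the G4, I need midpoints 230 bp into the flank in the unmodified origin and 80 bp in the insertion. I'll calibrate both pairs on each line's genomic DNA and run both on every clone. If the profile shifts or broadens, I won't rank the origins from one amplicon.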